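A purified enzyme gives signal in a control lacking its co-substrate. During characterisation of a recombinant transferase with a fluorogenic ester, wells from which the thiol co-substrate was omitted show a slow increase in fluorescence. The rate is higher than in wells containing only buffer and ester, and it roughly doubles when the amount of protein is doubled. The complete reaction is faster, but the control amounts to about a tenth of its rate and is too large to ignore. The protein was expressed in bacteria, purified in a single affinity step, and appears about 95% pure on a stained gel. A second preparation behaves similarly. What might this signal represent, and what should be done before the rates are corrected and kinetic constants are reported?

The likeliest source is a trace of host esterase, although the transferase may have its own thiol-independent hydrolase activity. Fungal class A glutathione transferases, for example, can slowly cleave 4-methylumbelliferyl acetate without glutathione. Both sources would scale with protein and recur between preparations, and 95% purity leaves ample room for an efficient contaminant. Carried-over thiol is a third candidate, particularly after glutathione elution.

- Desalt the protein first. Loss of the signal implicates carried-over thiol or imidazole, which also cleaves these esters.
- Run gel filtration or ion exchange and assay the fractions with and without thiol. Separation of the activities shows contamination, while a constant ratio across the peak favours intrinsic activity.
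- Test an empty-vector mock purification and, ideally, an active-site mutant. Activity in the mock implicates the host, while loss of both activities in the mutant implicates the transferase.
- For a quick clue, preincubate with 1 mM PMSF. Selective loss of the control rate suggests a serine esterase, although resistance does not exclude one.
- Confirm multiple turnovers against a product standard, since acylation of the protein also releases fluorophore.

At every substrate concentration, subtract a protein-free blank containing thiol. If a contaminant is responsible, purify it away or also subtract the thiol-free rate, itself corrected for spontaneous hydrolysis. If the activity is intrinsic, report it separately rather than automatically subtracting it, because it may not continue once thiol is bound. Fit kcat and Km with and without thiol, each against its own blank, since thiol can change both and the tenfold ratio may hold only at this ester concentration. If the source remains unresolved, fit with and without the subtraction and report the difference.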